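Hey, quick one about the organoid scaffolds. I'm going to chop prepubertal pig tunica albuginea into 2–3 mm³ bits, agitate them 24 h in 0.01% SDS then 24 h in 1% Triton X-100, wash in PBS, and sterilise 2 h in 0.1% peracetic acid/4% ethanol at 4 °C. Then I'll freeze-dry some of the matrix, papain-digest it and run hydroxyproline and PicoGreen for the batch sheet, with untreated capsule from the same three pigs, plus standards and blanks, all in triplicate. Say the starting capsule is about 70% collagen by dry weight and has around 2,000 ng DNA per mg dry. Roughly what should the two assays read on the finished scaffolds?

Fibrillar collagen should largely survive these mild detergents and brief, cold peracetic acid. Some immature collagen may dissolve, but probably less than the cellular protein and other soluble material removed, so collagen per milligram of remaining dry tissue should hold steady or rise.

The larger risk is that lysed cells leave their DNA behind. Reaching the customary limit of 50 ng/mg requires removing about 97.5% of it. SDS at 0.01% is only about 0.35 mM, well below its micellar concentration, and binding to tissue protein depletes it further. Triton dissolves membranes but extracts chromatin poorly, and there is no nuclease step. Such treatment may clear loose tissue, but long DNA must escape here through millimetre-scale pieces of dense collagen. Neither PBS nor the short sterilisation is likely to make up the shortfall.

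As rough estimates, hydroxyproline should read 100–120 µg/mg dry, equivalent to about 75–90% collagen, against about 95 µg/mg in untreated capsule, assuming collagen is 13.5% hydroxyproline. PicoGreen will probably read several hundred ng/mg dry, possibly 1,000 or more, although only the assay can fix the figure. The likely product is therefore collagen-rich but incompletely decellularised. Adding DNase with magnesium and thorough washes before sterilisation is the first remedy, followed by stronger SDS if needed, with DAPI sections through the fragment centres to confirm clearance.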